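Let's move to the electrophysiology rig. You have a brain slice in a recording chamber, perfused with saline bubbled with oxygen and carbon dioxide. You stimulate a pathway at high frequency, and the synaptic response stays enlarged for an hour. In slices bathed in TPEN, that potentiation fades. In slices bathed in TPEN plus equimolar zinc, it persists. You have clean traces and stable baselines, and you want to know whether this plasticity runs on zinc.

Think about what that gas is doing. TPEN binds Cu(I) as well as zinc, and oxygen turns the bound copper into Cu(II), which TPEN barely lets go. So even tightly held copper can be pulled away. We know that from buffer chemistry, and you should assume it can happen in your slice. Now fill TPEN with zinc. You've shut down copper capture as well, so potentiation would survive with either metal in charge.

What should you record? Interleave slices given vehicle, TPEN, PSP-2, and PSP-2 loaded one-to-one with Cu(I). PSP-2 gets into cells and selectively binds Cu(I). Bathocuproine disulfonate stays outside, so it won't do. Neurons are sensitive, so pilot everything for viability, including the loaded complex, and start TPEN below 1 µM. Measure metals in spare slices by plasma mass spectrometry.

If potentiation fades with PSP-2 but survives its loaded form, you've implicated copper, though you haven't excluded zinc. If copper falls and only TPEN works, pursue zinc with imaging, remembering iron and manganese. And if loaded chelators block potentiation, look for off-target effects.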